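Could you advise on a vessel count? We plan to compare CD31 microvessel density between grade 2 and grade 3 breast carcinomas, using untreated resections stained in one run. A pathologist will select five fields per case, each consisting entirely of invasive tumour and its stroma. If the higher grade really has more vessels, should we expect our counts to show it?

You are using a single marker to compare totals, which misleads when one group is rich in a form that escapes detection. Plant cells, for instance, attach sugars to certain compounds, hiding a large store from an assay for the free molecule.

The breast equivalent is the normal lobular capillary. Most of these can carry CD36 without detectable CD31 or von Willebrand factor, making normal tissue look poorly supplied. Findings vary among laboratories, so anyone counting lobules should check, and include validated vessels with either CD36 or CD31.

Your fields, however, contain neither lobules nor in situ lesions. Both groups consist of carcinoma vessels, which are mostly CD31-positive and largely lack CD36. Expect your counts to follow a real difference, within sampling error, and go ahead with CD31.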